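An acceptance rule modelled on typical positives concentrates its mistakes among the untypical ones.

Sequencing surveys of bacteria show how. An abundance filter can be tightened until an evenly mixed control looks correct, at no cost to its plentiful members. Applied to soil, that filter also removes organisms that are real but scarce.

Likewise, those who map drug pockets with light-activated probes often require the parent drug to compete the label away. A true pocket for a weak, oily drug may show no competition, possibly because it holds both molecules. Neither rule reveals what it has lost.

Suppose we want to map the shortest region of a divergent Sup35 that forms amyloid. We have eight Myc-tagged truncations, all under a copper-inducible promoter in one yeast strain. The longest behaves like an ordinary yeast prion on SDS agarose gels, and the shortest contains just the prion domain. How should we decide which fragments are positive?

Using the longest construct as the standard would resemble tuning the filter on its control, while demanding collapse on boiling would resemble demanding competition. Fragments making tougher amyloid would fail, and we would wrongly call the deleted region essential.

Although examples are few, a prion domain alone can need boiling to enter the gel when a longer version does not, probably because its assemblies are larger. Polymers can also partly survive boiling. Test each fragment separately:

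1. Clear lysates at 1,600 g for ten minutes.
2. Bring to 1% SDS and 50 mM DTT, and split.
3. Hold one aliquot at room temperature and boil the other, for seven minutes.
4. Run both on 1.8% agarose with 0.1% SDS, checking that a heat-sensitive control collapses.
5. Count a smear in either lane, and support it with thioflavin T staining in cells.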